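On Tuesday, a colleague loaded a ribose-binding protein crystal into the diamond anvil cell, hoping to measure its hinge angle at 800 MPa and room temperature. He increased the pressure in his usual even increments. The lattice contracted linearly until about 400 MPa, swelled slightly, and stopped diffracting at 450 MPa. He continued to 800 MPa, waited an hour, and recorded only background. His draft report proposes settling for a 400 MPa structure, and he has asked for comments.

Try another crystal with a night at about 300 MPa before lowering the goal. Tuesday's run has usefully located the threshold, and two-thirds of 450 MPa falls comfortably within the range of linear contraction.

The swelling points to a conformational change. Driving straight through it may have caught molecules in different states and ruined their common order. The hour at 800 MPa came after that loss, so the blank images say little about what a rested crystal could survive. A structure at 400 MPa would probably miss the change of interest.

Allow 12–16 hours at the lower pressure, and carry on even if the reflections have dimmed. Check for pressure drift, then work upward, perhaps by 50 MPa every 5–10 minutes, though that pace is a guess. Measure once the pressure and lattice have settled, and extend the volume plot to confirm the break.

The report should acknowledge that this remedy has scant testing across proteins. Vary the hold if necessary, bearing in mind that a large hinge motion may simply not fit this packing.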